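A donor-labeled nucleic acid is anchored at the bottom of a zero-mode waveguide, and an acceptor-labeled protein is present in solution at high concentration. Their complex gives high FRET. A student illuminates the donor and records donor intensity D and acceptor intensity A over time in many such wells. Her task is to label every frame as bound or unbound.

**Most people would first threshold A/(A + D). Why does that mislead?**

Protein stuck to the waveguide raises A even under donor-only excitation, making unbound frames look bound.

**What distinguishes real binding?**

It lowers the donor as the acceptor rises, whereas sticking leaves the donor alone.

**How should she assign frames?**

She should calculate A × (D − D0)², with D0 the median of that molecule's unbound donor plateau. Sticking scores near zero, so she sets one threshold per trace between baseline and clear events. Because validation is limited, she should check calls against both channels.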